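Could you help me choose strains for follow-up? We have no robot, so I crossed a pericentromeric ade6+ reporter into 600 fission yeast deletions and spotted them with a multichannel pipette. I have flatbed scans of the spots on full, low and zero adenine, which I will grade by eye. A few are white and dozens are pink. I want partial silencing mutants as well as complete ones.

Leaky ade6+ silencing makes spots paler, but unrelated deletions may also alter pigment. Choose from your zero-adenine scans. Grade growth as strong, intermediate, slightly above wild type or wild type, and keep the first two classes, with no colour requirement or places reserved for pinks. Both readouts find severe defects about equally well, but expect intermediate growers to be roughly four times richer in known silencing genes than pink spots. The evidence is limited, so compare the fraction of known genes in each growth and colour class on your own scans.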